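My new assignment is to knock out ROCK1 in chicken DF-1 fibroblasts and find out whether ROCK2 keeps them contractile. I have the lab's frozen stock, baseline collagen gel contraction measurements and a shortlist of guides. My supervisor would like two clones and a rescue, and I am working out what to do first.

I should find out whether our stock makes both kinases before I order anything. If ROCK1 is silent, deleting it will do nothing, and I might credit ROCK2. If ROCK2 is silent, the clones will have neither kinase. Extra clones and rescue would carry the same hidden background.

Such gaps are possible in wild-type lines, as with FASTKD2 in human HAP1 cells. Results there are mixed across labs, and I cannot predict our fibroblasts from them, so I will measure directly. I need RT-PCR and specific immunoblots for both kinases, beside chicken cells known to express them. Otherwise, an antibody that misses the chicken protein could look like true absence.

Without ROCK1, I will change lines. Without ROCK2, I will report the gap and restore it in both parent and knockout, then ask whether the contraction defect shrinks.

Once I have clones, I will repeat the blots. ROCK2 could fall and worsen the phenotype, or rise and soften it. I will also check that rescue returns it to its starting level.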